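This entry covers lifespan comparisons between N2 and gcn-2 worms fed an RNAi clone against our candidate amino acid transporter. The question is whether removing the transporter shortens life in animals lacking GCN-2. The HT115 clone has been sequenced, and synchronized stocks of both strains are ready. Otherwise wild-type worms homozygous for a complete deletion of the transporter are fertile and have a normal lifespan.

1. Check whether the target is essential. Severe loss of an essential function can kill both strains equally fast and conceal a mutant's sensitivity, which calls for weaker induction. Here the deletion is healthy, so even complete silencing should spare N2.
2. Induce with the usual 1 mM IPTG, because the aim is to remove the transporter.
3. Include identically induced empty vector for each strain to establish its baseline.
4. Confirm silencing by qRT-PCR, since feeding efficiency varies, and compare survival by log-rank test.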